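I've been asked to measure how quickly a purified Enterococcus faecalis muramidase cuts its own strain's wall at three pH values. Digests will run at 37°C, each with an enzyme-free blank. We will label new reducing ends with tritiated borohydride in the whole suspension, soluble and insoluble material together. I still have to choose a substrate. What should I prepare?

The obvious worry is background from existing chain ends, but the blanks let me subtract that. What gives me pause is pairing a possibly weak enzyme with a tough substrate. If a signal appears only once a structure collapses, limited damage scores as none. That is probably why a muramidase can be invisible on zymograms of normal walls and yet give a band on less cross-linked cells.

For that to trouble me, detection would have to depend on material coming loose. It doesn't. Every muramidase cut creates a reducing end, and we count those whether the fragment floats away or stays tied into the network. If cross-links slow the cutting itself, that belongs in the rate I've been asked for.

I'll prepare ordinary walls from the parent strain, with their native polymers, and use one batch at all three pH values.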